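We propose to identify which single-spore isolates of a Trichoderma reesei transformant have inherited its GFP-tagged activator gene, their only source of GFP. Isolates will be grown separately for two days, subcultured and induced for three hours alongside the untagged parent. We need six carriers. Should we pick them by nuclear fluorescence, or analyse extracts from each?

Review: Reading a long-lived tag hours after induction gave me pause, because such tags persist when their partners are gone. In this fungus, GFP from a degraded activator apparently lingers in nuclei, so brightness can overstate how much factor remains.

That may well happen in your cultures. But you ask only who carries the gene, and an isolate must carry it to keep making GFP, whether or not the product is later cut. Detached GFP is just as good a witness as intact fusion. Extracts would add work without changing your picks. Use the microscope, and keep six isolates whose nuclei are clearly brighter than the parent's.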